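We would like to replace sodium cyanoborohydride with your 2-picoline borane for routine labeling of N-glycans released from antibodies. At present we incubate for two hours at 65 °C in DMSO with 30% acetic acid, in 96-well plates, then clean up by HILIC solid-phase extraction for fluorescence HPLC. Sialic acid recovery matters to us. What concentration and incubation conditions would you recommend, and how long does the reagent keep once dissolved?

I would start with a direct molar replacement, typically 1 M 2-picoline borane (107 mg/mL) in the labeling solution, and keep your 70:30 DMSO and acetic acid and two hours at 65 °C. Leave the dye unchanged, usually about 0.35 M for 2-AB or 2-AA, and use 5 to 10 µL per well of dried glycans. The reagent tolerates water, so you can also label aqueous digests directly, aiming for roughly 0.3 to 0.5 M reductant in the final mixture.

Sialic acid loss is driven mainly by acid, heat and time, so it should be similar to what you see now. Seal the plate well, cool it promptly and avoid hot evaporation of acidic solutions. If losses are too high, try 50 °C for two to three hours or reduce the acetic acid to 15%, accepting that the labeling yield may fall.

Make the solution fresh on the day, because the borane gradually decomposes in acid. If you need a stock, freeze single-use aliquots in anhydrous DMSO alone at −20 °C and check them against fresh reagent before assigning a shelf life. Keep the solid cold and dry, and let it warm before opening. Continue working in a hood, since the cyanide hazard is gone but hydrogen can still be released.

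Your HILIC cleanup should transfer unchanged. Load at about 85 to 95% acetonitrile and elute thoroughly with water or dilute ammonium formate, as incomplete elution can look like desialylation.

Before switching, run both reductants in triplicate on one plate with a reagent blank, comparing total fluorescence and sialylated peak percentages. Include fetuin glycans, because most antibodies carry too little sialic acid to reveal modest losses.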